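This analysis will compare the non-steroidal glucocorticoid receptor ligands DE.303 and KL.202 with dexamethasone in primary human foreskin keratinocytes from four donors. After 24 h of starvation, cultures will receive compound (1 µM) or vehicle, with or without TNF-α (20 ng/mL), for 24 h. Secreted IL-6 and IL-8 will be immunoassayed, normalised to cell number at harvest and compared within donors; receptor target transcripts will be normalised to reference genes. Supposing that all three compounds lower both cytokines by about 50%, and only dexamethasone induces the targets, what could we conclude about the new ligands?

Your within-donor comparisons cancel differences in donor, starvation and handling, so what matters is anything else that differs between compounds. Cell loss could mimic suppression, but normalising to cell number largely removes that. Late death or reference gene drift would have to be substantial to halve cytokines per cell or conceal dexamethasone-like induction, and nothing here suggests either.

Equal concentration, however, need not mean equal receptor occupancy. Dexamethasone is saturating at 1 µM, whereas the new ligands may not be, and repression can need less receptor activation than induction. Weak or partial agonism could therefore give this pattern, as could cytokine inhibition outside the receptor. These possibilities limit the mechanistic claim without undermining the measured difference.

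You could conclude that, at 1 µM and 24 h, DE.303 and KL.202 suppress IL-6 and IL-8 about as well as dexamethasone without detectably inducing the tested targets. Dexamethasone shows that those genes were inducible in your cultures. This is the profile expected of dissociated glucocorticoid receptor ligands and supports them as candidates. Receptor knockdown and concentration–response curves would be needed to establish that mechanism, and reduced skin atrophy would need its own test.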